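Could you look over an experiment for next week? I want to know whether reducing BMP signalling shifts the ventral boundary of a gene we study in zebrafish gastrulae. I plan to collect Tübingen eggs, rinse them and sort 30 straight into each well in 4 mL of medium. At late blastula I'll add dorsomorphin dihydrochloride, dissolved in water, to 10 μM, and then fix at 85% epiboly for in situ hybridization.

Your embryos go straight from rinsing to dosing, so they will still be in their chorions. This treatment moderately dorsalizes dechorionated Tübingen embryos. Its effect is greatly reduced in intact ones, though that finding is the less secure of the two. An unmoved boundary could therefore just reflect a weak treatment.

1. Make the stock at 10 mM in water and keep aliquots at −80°C.
2. Remove the chorions before dosing, handling drug and control embryos identically.
3. At late blastula, add 4 μL of stock per 4 mL well, or 4 μL of water for controls, and leave it on until fixation.
4. At 85% epiboly, stain siblings for aldh1a2 and cyp26a1. Strong aldh1a2 staining should extend towards the ventral midline, and ventral cyp26a1 should disappear. Don't score the cyp26a1 in the margin or anterior neurectoderm.

Should you ever get a feeble response from intact embryos, rerun 10 μM without chorions before using more drug. For next week, dechorionate every group and read your gene's boundary once the markers confirm dorsalization.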